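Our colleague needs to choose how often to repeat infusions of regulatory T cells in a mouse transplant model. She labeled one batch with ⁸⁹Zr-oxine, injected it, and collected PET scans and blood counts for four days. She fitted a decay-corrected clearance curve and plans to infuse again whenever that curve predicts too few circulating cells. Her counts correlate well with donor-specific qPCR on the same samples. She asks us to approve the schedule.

The schedule should wait, because her curve includes zirconium released by dying cells. That metal circulates before depositing in bone, so it can inflate apparent cell exposure severalfold and lead her to space infusions too widely. Correlation offers little reassurance, since two falling curves can correlate closely while differing greatly in size.

She should repeat the measurement with deferoxamine at 50 mg/kg intramuscularly, starting 30 minutes before the cells and continuing three times daily through the last sample. This gets most released metal excreted, which a killed-cell control cannot do. She should keep an unchelated group and confirm that live cells retain label equally in chelator and buffer.

Next, she should convert qPCR to percent injected dose per gram, using 100 × cells per gram ÷ cells injected. The area under the radioactivity curve divided by the area under the qPCR curve should approach one. Only then should she fit clearance and choose the interval. The approach rests on small, short mouse experiments, so she also needs to check that chelation does not alter her cells' behavior.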